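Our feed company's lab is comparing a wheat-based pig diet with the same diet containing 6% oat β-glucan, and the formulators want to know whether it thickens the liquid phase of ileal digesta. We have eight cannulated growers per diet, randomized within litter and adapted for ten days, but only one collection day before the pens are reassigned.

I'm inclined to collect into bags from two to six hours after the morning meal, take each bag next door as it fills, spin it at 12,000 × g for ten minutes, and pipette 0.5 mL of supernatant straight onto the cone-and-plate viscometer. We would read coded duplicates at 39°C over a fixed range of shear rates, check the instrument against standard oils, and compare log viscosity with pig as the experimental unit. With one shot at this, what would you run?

The effect you are looking for should be large relative to the errors in this method. A kilogram of feed brings 60 g of β-glucan and yields perhaps three litres of ileal liquid. Even if only a quarter arrives dissolved, that is about 5 g/L, enough for long chains to raise viscosity severalfold. The gut may shorten those chains considerably, but that would be part of the answer your formulators want.

The same breakdown could continue after collection and hide a difference. However, the digesta will already have spent several hours with wheat and microbial enzymes at body temperature, and you add only tens of minutes in the bag and centrifuge. I would expect a modest further loss at most, while boiling or freezing could alter what is dissolved. Nor should the spin remove the thickener, since ten minutes at 12,000 × g clears particles but is far too little to sediment dissolved chains. Shear thinning could distort a comparison made at different speeds, but your fixed range covers that.

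The single day mainly limits precision. Bags will differ as the meal passes, and β-glucan may shift its arrival, though four hours of collection should catch much of the flow on both diets. If pigs vary by 30 to 40%, which is my guess, eight per diet gives a good chance of detecting a difference of about 1.7-fold. A 20% increase could be missed, and the confidence interval would show that.

I would run it as you have described. Fresh supernatant read at 39°C, with each pig counted once, directly measures what the formulators have asked about.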